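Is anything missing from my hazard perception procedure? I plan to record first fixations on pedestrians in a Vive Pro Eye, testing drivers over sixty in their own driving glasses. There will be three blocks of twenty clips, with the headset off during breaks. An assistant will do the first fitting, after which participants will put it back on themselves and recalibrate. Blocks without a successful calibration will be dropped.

Best answer: You have three fittings per person, and two are unsupervised. Wherever a rigid object slides past a flexible one, each assembly can leave the flexible part somewhere new. If it lands on something that the instrument needs, failures come and go for no visible reason.

Here the frames slide past the rubber flaps along the bottom of the headset, and can fold them against the lenses and over the tracker's illuminators. Drivers won't necessarily notice, because the view is only sometimes blocked. You would probably lose recoverable blocks, especially after breaks, and might blame tired eyes or strong prescriptions.

Have the assistant do every fitting, folding the flaps down away from the lenses and checking that they stay there once the glasses are inside. Let the headset warm up before the first appointment too, since fog is another fixable obstacle. If calibration fails, take the headset off, look for both problems and try again before dropping the block.

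That generally gets glasses wearers through calibration, though with larger and more variable errors than other people. Validate with head-fixed targets covering the pedestrians' positions and depths, and refit if the error is too large to separate a pedestrian from nearby objects.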